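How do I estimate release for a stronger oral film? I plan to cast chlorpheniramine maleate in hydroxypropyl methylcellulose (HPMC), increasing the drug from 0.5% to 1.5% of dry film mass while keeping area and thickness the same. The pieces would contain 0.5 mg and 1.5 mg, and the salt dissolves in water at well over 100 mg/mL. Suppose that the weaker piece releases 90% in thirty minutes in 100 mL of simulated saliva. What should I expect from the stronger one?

Multiply the new drug content by the fraction already measured. That gives 1.5 mg × 0.90, or about 1.35 mg in thirty minutes. You can scale the earlier time points in the same way.

This calculation can fail for HPMC films carrying amorphous nanoparticles of a poorly soluble drug. In those films, raising the loading can lower even the absolute mass released, so you would need to measure at the intended loading before trusting any figure.

Your drug is freely soluble. The entire stronger dose gives only 0.015 mg/mL in the vessel, thousands of times below its solubility. It would also dissolve in about 15 microlitres of water, a small volume for a 100 mg film to absorb as it swells. The drug should thus stay below saturation in the hydrated gel as well as in the medium, and at 1.5% of the film it is too dilute to change the matrix appreciably.

Ordinary extrapolation is reasonable under those conditions. Keep your HPMC recipe and plan on roughly 1.35 mg from the stronger piece.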